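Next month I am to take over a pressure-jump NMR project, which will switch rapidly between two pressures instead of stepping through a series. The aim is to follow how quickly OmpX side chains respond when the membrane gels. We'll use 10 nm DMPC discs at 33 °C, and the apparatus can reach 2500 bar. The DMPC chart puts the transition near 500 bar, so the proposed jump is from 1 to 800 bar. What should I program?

That jump would leave my discs mostly fluid. OmpX adds about 600 bar to their gelation pressure, so I expect a midpoint near 1100 bar, whichever apparatus supplies the pressure. I need a static sweep of the loaded sample at 33 °C first, with a proton spectrum every 100 bar and 15 minutes of settling per point. The acyl-chain intensity will trace a sigmoid whose inflection locates the transition. I'll program the jump to start before that drop and finish well beyond it.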